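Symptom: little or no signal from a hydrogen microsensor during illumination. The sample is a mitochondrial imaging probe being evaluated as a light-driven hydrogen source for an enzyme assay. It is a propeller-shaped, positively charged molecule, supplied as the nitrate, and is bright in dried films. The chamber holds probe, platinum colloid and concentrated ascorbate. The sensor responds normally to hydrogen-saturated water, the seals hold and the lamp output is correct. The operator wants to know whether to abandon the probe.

A flexible emitter of this type generally drives photochemistry well only when aggregation holds it still, so a flat trace may just mean that it is dissolved. A salty medium does not ensure particles. Nitrate assembles cationic dyes poorly, and excess ascorbate can dissolve them, probably through counterion exchange. Charge-diffuse anions such as iodide or hexafluorophosphate pair with the headgroups and enter the solid. Replacing the platinum or raising the buffer strength leaves this cause untouched.

1. Find the salt requirement in the chamber medium itself. Add increasing amounts of sodium iodide, record fluorescence quantum yield, and select the level at which its rise flattens. Verify particles by microscopy. Repeat whenever the medium changes, because a dilute buffer may need under a millimolar while molar ascorbate needs tens of millimolar.

2. Rebuild the reaction. Begin with 0.1 mM probe in 1 M ascorbic acid at pH 4, and add 3 nm platinum nanoparticles to about 8 µM platinum. Finish with 25 µL of 1 M sodium iodide per millilitre of final mixture, or the dose found above. Iodide at this level need not stop platinum from evolving hydrogen. Purge with nitrogen, then stir under 100 mW/cm² white light.

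3. Let the particles form rapidly, and handle every batch at the same temperature. Do not heat and slowly cool them. Larger, more orderly crystals can give around a tenth of the hydrogen while remaining fairly bright, so emission alone cannot rank preparations.

4. Run an otherwise identical chamber with water in place of the salt solution. Filter a reacted suspension and assay both fractions. A real recovery depends on assembly and remains with the retained material.

The doses and heating penalty rest on limited work with one dye family, so confirm them for this probe. For a probe bearing carboxylic acids, try acidity as the trigger instead.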